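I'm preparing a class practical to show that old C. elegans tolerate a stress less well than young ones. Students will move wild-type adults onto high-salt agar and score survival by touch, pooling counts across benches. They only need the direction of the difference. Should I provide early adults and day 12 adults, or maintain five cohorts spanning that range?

Two samples can give the wrong impression of a trend when a peak lies between them. Worms on acute juglone can do this: resistance may crest around day 3, with day 1 adults dying even before day 12 adults. The cause is uncertain and labs disagree about early oxidative and heat resistance, so for those assays you would check several ages and compare stressors.

To spoil your practical, though, the young group would have to start at or below the old group's level. Your stress is osmotic, where early adults are expected to outlast old ones, and you aren't trying to locate a peak or measure the fall from it. Provide the two cohorts, and have each bench test them side by side.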